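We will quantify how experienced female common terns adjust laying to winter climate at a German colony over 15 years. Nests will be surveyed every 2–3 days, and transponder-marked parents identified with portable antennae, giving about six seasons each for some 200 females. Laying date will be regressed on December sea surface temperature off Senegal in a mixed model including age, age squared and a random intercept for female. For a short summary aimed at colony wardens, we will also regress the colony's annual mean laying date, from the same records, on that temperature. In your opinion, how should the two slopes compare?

I picture a female off Senegal in December, fishing each day in waters whose temperature affects her prey. She carries the resulting condition through moult and migration, then feeds and courts in Germany before laying. Months have passed, but that carry-over is what both slopes measure. Surveys every two or three days blur her date only slightly, and the antenna identifies her after she has already laid.

I wonder whether warm and cool years could sample different birds, so that turnover mimics adjustment. To separate the slopes substantially, habitually early or late females would have to be concentrated in particular kinds of year. If average laying habits shifted by a day per degree, for example, the annual slope would absorb that day. But these are long-lived, site-faithful, experienced breeders, each seen for about six seasons. Roughly 80 contribute each year, mostly returning birds, and each meets a range of winters. I expect compositional shifts to be small.

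Age could also matter, since only the mixed model adjusts for it. However, the colony's age structure would have to track temperature, and laying date changes relatively slowly in experienced birds.

I therefore expect the two slopes to have the same sign and similar size. Every female receives the same temperature value in a given year, so averaging their dates preserves their average response. Small differences will arise from weighting and age adjustment. The annual regression is a fair summary for wardens, although its uncertainty will probably look larger, since the mixed model as written omits shared year effects.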